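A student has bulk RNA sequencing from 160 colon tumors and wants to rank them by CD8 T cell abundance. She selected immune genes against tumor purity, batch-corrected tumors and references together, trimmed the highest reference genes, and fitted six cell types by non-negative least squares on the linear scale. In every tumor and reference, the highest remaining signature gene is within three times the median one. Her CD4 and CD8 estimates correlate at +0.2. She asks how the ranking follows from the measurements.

Each cell contributes RNA to the extract, so contributions add on the linear scale. For gene g in one tumor,

Y_g = Σ_c f_c X_gc + e_g,

where X_gc is reference expression in cell type c, f_c is its abundance, and e_g is error. Abundances cannot be negative, so we minimize Σ_g e_g² with f_c ≥ 0. Differentiating gives, for every positive coefficient,

Σ_g X_gc e_g = 0.

Each gene therefore pulls according to its reference expression times its residual. A gene extremely overexpressed in tumors can dominate this sum and shift shared T cell signal toward one subset. That is the concern when CD4 and CD8 correlate at -0.3 or below, and it calls for removing each tumor's top gene from all samples and refitting.

Here, no signature gene exceeds three times the median in any sample, so such extremes are absent. The correlation raises no flag either. She should keep the fit and sort the tumors by CD8 coefficient, reading it as relative abundance within this cancer type.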